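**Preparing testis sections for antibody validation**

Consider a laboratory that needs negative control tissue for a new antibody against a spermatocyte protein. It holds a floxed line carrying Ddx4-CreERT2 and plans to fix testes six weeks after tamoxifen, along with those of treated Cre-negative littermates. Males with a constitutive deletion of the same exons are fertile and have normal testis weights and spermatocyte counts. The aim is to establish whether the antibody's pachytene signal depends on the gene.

The collection date depends on the fate of deficient cells. Where they die and are not replaced, a long interval leaves mainly cells that avoided recombination, and tissue must be taken soon after dosing. Here, normal counts in constitutive mutants show that spermatocytes tolerate the loss, so waiting should not enrich for escapers.

The six-week interval is appropriate and gives existing protein time to disappear. Fix both groups identically, confirm recombination by PCR, and image stage-matched tubules at the same settings. Loss of pachytene staining in the deleted tissue supports the antibody's specificity.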